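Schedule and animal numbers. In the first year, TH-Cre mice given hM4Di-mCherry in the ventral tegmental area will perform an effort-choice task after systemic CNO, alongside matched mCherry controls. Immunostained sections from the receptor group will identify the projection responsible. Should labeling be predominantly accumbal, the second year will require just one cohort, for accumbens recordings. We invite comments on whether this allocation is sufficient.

Review. The cohort count rests on equating the places where a fusion protein builds up with the places its host cells contact. The first can be a small subset of the second, because thinly supplied branches fall below detection. Since systemic CNO inhibits at the soma, poorly stained dorsal projections could contribute to effort choice, and the second year might be spent on the wrong pathway.

Specifically, hM4Di-mCherry can stain a smaller striatal field than unfused mCherry despite similar midbrain expression, with trafficking the probable reason. Even "predominantly accumbal" would describe only the receptor.

Before fixing numbers, schedule identical staining and imaging of the mCherry controls, with a comparison of cell-body labeling. This costs no extra mice. Treat any wider territory as possibly inhibited. To assign the behavior to accumbens-projecting neurons, budget a further cohort with retrograde Cre-dependent Flp in the accumbens and Flp-dependent hM4Di in the ventral tegmental area. Repeat the task in those animals, noting that their collaterals remain exposed, before committing to the recordings.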